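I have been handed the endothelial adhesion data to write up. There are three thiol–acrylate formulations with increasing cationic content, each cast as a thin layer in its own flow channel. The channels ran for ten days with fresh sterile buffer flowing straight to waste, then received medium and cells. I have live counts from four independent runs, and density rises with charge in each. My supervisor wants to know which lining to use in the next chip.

Could the neutral lining be losing unfairly? That happens with briefly rinsed gels, where residues probably hold cells back and high charge hides the harm. I would then dialyze the finished gels for several days and compare. But these thin layers had ten days of continuously renewed buffer before meeting a cell, so they have already been thoroughly extracted. Another soak would add nothing useful. I will compare live densities by ANOVA, blocking by run, and recommend the most cationic lining if its advantage holds, with the perfusion included in the protocol.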